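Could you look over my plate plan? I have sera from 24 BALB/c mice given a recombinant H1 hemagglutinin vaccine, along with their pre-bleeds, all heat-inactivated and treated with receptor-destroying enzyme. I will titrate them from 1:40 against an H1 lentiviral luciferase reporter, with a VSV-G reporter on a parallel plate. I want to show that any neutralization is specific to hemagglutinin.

Keep VSV-G and run the plates as planned. That envelope becomes a concern with ferret sera, which can neutralize it nonspecifically even after both of your treatments. Your sera come from mice, for which it is a reasonable control.

For each reporter, calculate percent infectivity as 100 × (signal with serum − background) / (signal without serum − background). Check as usual that VSV-G stays near 100% and that the pre-bleeds spare the H1 reporter. Dose-dependent loss of H1 signal with the vaccinated sera then supports specific neutralization.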